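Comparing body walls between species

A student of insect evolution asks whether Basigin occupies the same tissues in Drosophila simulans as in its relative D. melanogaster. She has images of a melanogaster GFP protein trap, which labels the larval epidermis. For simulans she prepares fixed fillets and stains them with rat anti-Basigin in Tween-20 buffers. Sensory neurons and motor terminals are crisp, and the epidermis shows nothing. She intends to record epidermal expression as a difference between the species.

All the evidence that her stain worked comes from outside the tissue she is scoring. That matters because melanogaster itself gives the same picture when fixation precedes this antibody. Its neurons and neuromuscular junctions label, while its epidermal Basigin goes undetected. The supposed species difference could therefore come entirely from preparation. Epitope masking is a possible explanation, but the mechanism is unresolved.

The decisive change is to let the antibody bind living tissue. Fresh fillets of both species receive primary for 15 minutes at room temperature, at a trial dilution of 1:100 in saline free of detergent. After three rinses in PBS, each lasting 3 minutes, they pass directly into 4% paraformaldehyde for 18 minutes of gentle shaking at room temperature.

They are next washed, permeabilized and blocked in Tween-20, for which 0.3% is a sensible first choice. The student was right to avoid Triton X-100, given this antibody's reported requirement for Tween, but the correct detergent cannot compensate for the wrong order. Anti-HRP and anti-Coracle may now be added to show dendrites and septate junctions, respectively. Secondary incubation, washing and mounting follow, still without Triton.

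Each species also needs fixed-first and no-primary specimens, photographed under the same conditions. Live-labeled melanogaster epidermis is the relevant positive control, and dilution should be optimized on epidermal signal. Label should outline the cells and follow parts of some dendrites, coinciding with Coracle. Since antibodies can cluster live proteins and tags can misplace them, agreement with the protein trap is more persuasive than either image alone.

The procedure rests on qualitative experience with a single antibody, so she should check both orders and both detergents in the new species. Even then, an unstained simulans epidermis would not prove absence, because only accessible extracellular epitopes are labeled.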